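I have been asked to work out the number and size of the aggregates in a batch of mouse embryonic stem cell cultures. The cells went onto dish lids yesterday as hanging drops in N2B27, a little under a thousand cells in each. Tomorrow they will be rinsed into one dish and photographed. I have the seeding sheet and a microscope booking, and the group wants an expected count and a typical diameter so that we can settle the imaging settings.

What catches my eye is serum-free medium in a hanging drop. At this cell number, such drops usually develop several unequal aggregates within two days. My instinct to count one per drop comes from drops with serum and LIF, or from N2B27 in round-bottomed wells, and neither matches both my medium and my vessel. Following it could put my count severalfold too low and make me expect objects that are too large and too alike.

So I need to see the lids before anyone rinses them. I will photograph about ten intact drops and take the mean aggregates per drop, k. The evidence for this behaviour is only qualitative, so I cannot look k up. My forecast will be drops × k × fraction recovered. Diameter should be roughly k^(-1/3) times that of a single aggregate, with a spread around it.

Those photographs will set my magnification, field count and debris cutoff, keeping the small aggregates in. I will report counts per drop and the whole size distribution. If the pool falls well below my forecast, I will look for loss, fusion or overfiltering.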